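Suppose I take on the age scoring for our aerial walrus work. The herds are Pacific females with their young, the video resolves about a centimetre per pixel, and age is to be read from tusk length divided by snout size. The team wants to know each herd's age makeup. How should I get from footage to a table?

I should compare many frames per animal and measure the most perpendicular view. One decent still is tempting, but about a third of eight-class ages change on another at least as good. Animals first scored at 4–15 years tend to come out too young, likely because tilted tusks look shorter. Merging into 0–2, 3–5 and 6+ leaves only about one in twenty disagreeing, although 3–5 can remain slightly swollen. I'll search the clips and use those three groups wherever the question permits.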